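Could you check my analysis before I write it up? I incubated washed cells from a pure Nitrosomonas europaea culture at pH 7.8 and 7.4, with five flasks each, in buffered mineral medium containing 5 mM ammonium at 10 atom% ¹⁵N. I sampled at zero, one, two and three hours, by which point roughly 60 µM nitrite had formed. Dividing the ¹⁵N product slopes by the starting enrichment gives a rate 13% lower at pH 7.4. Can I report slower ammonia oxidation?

Keep your calculation, and report the decrease provided its confidence interval excludes zero.

The starting enrichment becomes misleading when organisms regenerate enough unlabeled ammonium to dilute the label during an incubation. That is a real concern in natural communities with small, rapidly cycling pools, where unequal dilution between treatments can imitate an effect of this size. Your pure culture, however, sits in 5 mM ammonium. Even if the cells released a generous 10 µM, the ¹⁵N fraction would fall by only about 0.2% of its value, which cannot explain a 13% difference.

Finish the analysis as follows.

1. For each sample, multiply the product concentration by its ¹⁵N fraction in excess of natural abundance. Nitrite is the relevant product, since your culture contains no nitrite oxidizers.
2. Regress excess ¹⁵N concentration against time separately for each flask. Inspect the plots for a lag or for acceleration due to growth.
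3. Divide each slope by ammonium's initial excess ¹⁵N fraction. For 10 atom% ammonium, this is about 0.096.
4. Confirm that the flasks received equal cell densities, or normalize to cell number or protein. Check also that the buffer held the intended pH, because ammonia oxidation produces acid.
5. Compare the two sets of five rates, treating each flask as one replicate. A Welch interval on the log rates, transformed back, gives a confidence interval for their ratio.
6. Report both mean rates, the percentage difference and its interval, together with the ammonium concentration and incubation time.

You need no further isotope measurements or parallel incubations with labeled nitrite. If the interval for the ratio lies below one, you can state that this culture oxidized ammonia about 13% more slowly at pH 7.4 under your conditions.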